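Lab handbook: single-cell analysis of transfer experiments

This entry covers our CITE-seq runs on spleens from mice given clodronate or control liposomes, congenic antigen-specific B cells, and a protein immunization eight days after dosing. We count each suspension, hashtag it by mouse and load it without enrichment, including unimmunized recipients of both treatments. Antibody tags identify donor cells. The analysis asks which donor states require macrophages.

The detail that matters is clodronate, which can sharply cut overall B cell numbers despite the eight-day gap.

1. Report B cells per spleen separately. Evidence is modest and labs differ, so confirm any loss.
2. If numbers dropped, divide each donor state's cells by all B cells sharing its hashtag, including plasmablasts. Per-spleen estimates could disguise general depletion as defective priming of every state.
3. Check that unimmunized donor frequencies match between treatments. If their absolute numbers match instead, use counts, since division would exaggerate treated responses.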